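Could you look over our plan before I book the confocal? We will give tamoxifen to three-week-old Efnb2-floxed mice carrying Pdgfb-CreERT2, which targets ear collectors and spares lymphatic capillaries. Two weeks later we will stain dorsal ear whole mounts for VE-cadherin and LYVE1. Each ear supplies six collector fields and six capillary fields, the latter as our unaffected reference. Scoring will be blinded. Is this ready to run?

Your reference tissue empties into the tissue you intend to damage. When one part of a network relies on another for its outflow, it can suffer from a manipulation that never touches its own cells.

Here the capillaries keep Efnb2, but their lymph must leave through collectors that lose it. If you take those capillaries as normal, you will build part of the phenotype into your baseline and report a defect narrower than the real one.

With this driver and schedule, button junctions in the untargeted capillaries become disorganized within two weeks, with no added challenge. Poor drainage is probably responsible, although that hasn't been measured. Expect irregular, disrupted VE-cadherin, in a proportion of junctions that is still unknown.

So add tamoxifen-treated, Cre-negative littermates before you start, and compare capillary with capillary and collector with collector. Set normal ranges for button length, spacing and orientation from those animals. Confirm the recombination pattern with a reporter, and identify vessels by blind ends, valves and position, since mutant collectors can acquire LYVE1. If you later move to a pan-lymphatic driver, capillary defects there won't prove a local requirement either. Keep your six mutant capillary fields, but score them as an outcome.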